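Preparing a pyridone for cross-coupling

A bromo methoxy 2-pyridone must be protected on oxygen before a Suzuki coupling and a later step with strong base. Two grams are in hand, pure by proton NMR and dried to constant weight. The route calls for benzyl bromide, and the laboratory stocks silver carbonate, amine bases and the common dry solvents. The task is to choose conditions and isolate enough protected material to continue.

Use silver carbonate in toluene. Silver salts in non-polar solvents normally direct pyridone alkylation to oxygen, whereas alkali metal salts in polar solvents tend to favour nitrogen.

This rule can fail when an alkoxy-substituted pyridone meets chloromethyl ethyl ether. Silver may then give only the N-isomer, and diisopropylethylamine in DMF is the better first choice. The suspected, though unproven, reason is that chloromethyl ethers react with oxocarbenium character and form labile acetals. Benzyl bromide has no oxygen on its reacting carbon and forms no acetal, so the conventional procedure applies.

1. Suspend a trial portion of the pyridone in dry toluene at about 0.2 M, and wrap the flask in foil.
2. Add silver carbonate (1 equivalent), followed by benzyl bromide (1.2 equivalents). Work in a fume hood, because the bromide is a strong lachrymator.
3. Stir vigorously at about 60 °C and follow the reaction by TLC. The mixture is heterogeneous and may need to run overnight.
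4. Cool, filter through Celite and rinse the pad with ethyl acetate. Collect the solids as silver waste.
5. Wash the filtrate with water and brine, dry it over sodium sulfate and concentrate it.
6. Purify on silica with hexanes and ethyl acetate. The O-benzyl ether usually elutes well ahead of any N-benzyl pyridone.
7. Record the usual proton and carbon spectra. Expect the benzyl methylene carbon near 68 ppm on oxygen, compared with roughly 45–55 ppm on nitrogen.

If conversion stalls, check that the solids are well dispersed and that the silver carbonate is fresh before extending the heating. Once the trial portion gives clean ether, protect the remainder in the same way and proceed to the coupling.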